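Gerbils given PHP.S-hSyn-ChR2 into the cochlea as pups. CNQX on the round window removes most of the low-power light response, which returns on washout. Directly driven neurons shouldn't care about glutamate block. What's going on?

Much of your low-power response probably passes through the inner hair cell synapse. My first suspect is ChR2 in the hair cells themselves, since PHP.S given to gerbil pups can label most inner hair cells despite the hSyn promoter. Alternatively, light may stimulate hair cells optoacoustically, though that is less likely at low power, or CNQX may remove background excitation that helps weakly expressing neurons reach threshold.

Cut roughly 220 µm vibratome sections perpendicular to the modiolus to see rows of hair cells with their neurons, or use whole mounts for hair cells alone. Stain for the ChR2 tag and myosin VIIa, taking care to distinguish labelled hair cells from the terminals beneath them. Also test an uninjected hearing animal, since virus can reach the opposite ear. A response there would suggest an optoacoustic effect.

Then repeat the power series under CNQX, confirming that the click-evoked neural response is gone. A surviving short-latency response at higher power is your direct component, so measure neuronal thresholds under block or after deafening.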